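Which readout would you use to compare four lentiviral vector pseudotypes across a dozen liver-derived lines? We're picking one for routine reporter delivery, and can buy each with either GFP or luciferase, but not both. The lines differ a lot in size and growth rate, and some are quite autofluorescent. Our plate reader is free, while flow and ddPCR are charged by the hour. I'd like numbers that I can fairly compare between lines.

I'd buy GFP and pay for flow. Percentage positive is measured cell by cell, so it compares fairly between lines, whereas bulk luciferase mixes delivery with cell number, size and promoter activity.

Keep the promoter identical, infect equal cell numbers with three or four dilutions of each vector, and read at 72 hours. Gate against each line's untransduced control, plotting GFP against a neighbouring channel to separate autofluorescence. Calculate transducing units per microlitre from wells with roughly 5 to 20% positives, then compare cost per transducing unit.

Don't drop lines that fail with VSV-G or divide by its signal, since a line may resist that envelope alone. Compare each stock with its own titre on one susceptible reference line.

To limit charges, fix the cells and run them together on a plate sampler. Save ddPCR for lines that look negative with all four, where vector copy number after about ten days can distinguish poor delivery from weak expression.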